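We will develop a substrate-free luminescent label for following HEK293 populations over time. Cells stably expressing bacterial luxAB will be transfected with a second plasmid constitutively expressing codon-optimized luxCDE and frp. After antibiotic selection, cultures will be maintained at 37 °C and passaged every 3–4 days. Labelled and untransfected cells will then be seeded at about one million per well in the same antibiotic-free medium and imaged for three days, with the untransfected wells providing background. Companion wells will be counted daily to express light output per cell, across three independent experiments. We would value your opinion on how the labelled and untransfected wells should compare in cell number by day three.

Let's start with what the label does besides glow. LuxCDE diverts fatty acid into a long-chain aldehyde, Frp reduces flavin, and luciferase consumes both with oxygen. Aldehydes can damage proteins, and reduced flavin can generate peroxide, so we could imagine slower growth. How much would we need? With roughly daily doubling, a 10% lower growth rate would leave us about 20% fewer cells after three days of unrestricted growth.

That requires a substantial sustained burden, whereas this pathway runs weakly in mammalian cells, with dim output and limited substrate supply. Luciferase consumes aldehyde, cellular aldehyde dehydrogenases clear the excess, and the ATP and NADPH demand should be small beside normal metabolism. We also have none of the sudden exposure that comes from adding aldehyde to the medium.

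Then we look at handling. Transfection and antibiotic selection stress cells, but we are comparing established, passaged survivors in the same antibiotic-free medium, and selection will have tended to remove any badly burdened cells. Imaging needs no excitation light or added substrate, and any cooling affects both groups. Finally, a million cells may approach confluence by day three, even in a six-well plate. That would compress a small growth difference, so we would seed more sparsely if we wanted precise doubling times.

We should expect labelled and untransfected wells to contain about the same number of cells on day three, within ordinary counting variation. The reporter is unlikely to cause an appreciable growth deficit, and the planned companion counts are suitable for expressing light per cell.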